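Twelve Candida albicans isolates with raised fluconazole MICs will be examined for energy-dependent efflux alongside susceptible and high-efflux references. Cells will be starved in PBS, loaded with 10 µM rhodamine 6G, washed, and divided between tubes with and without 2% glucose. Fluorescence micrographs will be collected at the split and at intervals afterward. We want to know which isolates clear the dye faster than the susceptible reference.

The loading medium would need reconsidering if the reporter were a coumarin-tagged azole. Such probes can leave even susceptible cells unstained in buffer and call for growing cultures in rich medium. Here the reporter is rhodamine 6G, which loads well into starved cells, so the standard PBS procedure will go ahead.

We will first confirm that both references and all isolates are fluorescent at the split. Starvation deprives the pumps of energy, so even high-efflux cells should start bright. Acquisition settings will stay constant, and each time point will use a fresh field to limit bleaching.

Signal will be mean cell intensity less mean background. Dividing by the starting signal gives the fraction retained. Glucose-dependent efflux will be calculated at matched times as:

Fraction retained without glucose − fraction retained with glucose.

We will average this difference across independent cultures and compare each isolate with the susceptible reference. The high-efflux reference must show clear dye loss for a run to count. Results will be reported beside the MICs, since resistance can also have other causes.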